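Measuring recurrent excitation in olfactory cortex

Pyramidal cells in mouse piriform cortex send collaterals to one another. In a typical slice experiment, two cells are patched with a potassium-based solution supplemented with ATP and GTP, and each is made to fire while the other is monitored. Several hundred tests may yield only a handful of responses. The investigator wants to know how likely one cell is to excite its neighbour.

The fraction of successful tests is a detection rate, and it may depend on what the pipette contains. Positive pressure expels solution during the approach, and the nucleotides may silence synapses before a flawless recording begins. In rat CA3, patching can apparently hide most connections. That evidence is limited, the mechanism is unsettled, and piriform cortex may behave differently, so the remedy is a direct comparison.

Prepare the internal with and without ATP and GTP. Alternate the two between slices, keeping age, temperature, subregion and intercellular distance alike. Keep pressure low and check for rundown. About 500 directions per solution can separate 1% from 4%, while rarer connections require more. Divide connections by directions for each solution and estimate their ratio, allowing for clustering by animal. A ratio convincingly above one means that the usual solution conceals connections.

Trace filled cells before blaming the slicer, since frequent contacts between unresponsive partners argue against cut axons. Without these controls, state the rate and the solution, and do not call the circuit sparse.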